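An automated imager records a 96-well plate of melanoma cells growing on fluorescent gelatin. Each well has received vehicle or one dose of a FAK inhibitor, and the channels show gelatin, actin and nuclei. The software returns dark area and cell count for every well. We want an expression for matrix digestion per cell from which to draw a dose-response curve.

Dividing dark area by cell count would overstate digestion at any dose where altered adhesion makes cells rip the coating.

Proteolysis clears an area D, and pulling clears an area T. Both are dark, so for N cells the software gives (D + T)/N. The relative error is T/D. Because D is usually small, a modest rip can double the reading, and a dose-dependent T can flatten or invert the curve.

Darkness cannot separate these terms, but displaced gelatin piles up. Therefore, examine coded raw images beside actin at every dose, and outline sharp gaps together with their bright folds. Remove those regions before estimating background and setting a common threshold. Then:

Digestion per cell = dark area in retained regions / nuclei in those regions.

Removal may discard the strongest responders, so report ripped area and the fraction of cells lost, and plot both curves across independent plates. A dose where D and T are inseparable gets no value.

These visual criteria are unvalidated. Test them with the metalloprotease inhibitor GM6001, which should largely remove D and leave T.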